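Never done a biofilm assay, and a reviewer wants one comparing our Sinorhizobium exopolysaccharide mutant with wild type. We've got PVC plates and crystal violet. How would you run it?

I'd run a static 96-well assay in both TY and a defined medium such as Rhizobium defined medium, since Sinorhizobium often attaches better when nutrients are limited. Grow three independent cultures of each strain in TY for about two days, wash, and resuspend to an OD600 of 0.1 in the test medium. Add 100 µL to six wells per culture, with medium-only blanks and the complemented mutant if you have it. Disinfect nonsterile plates with 70% ethanol and dry them first, and fill the outer wells with water.

Incubate covered in a humid box at 28 to 30 °C, with separate plates for 24, 48 and 72 hours. Measure OD600 from spare wells to check that the mutant grows normally. Remove the cultures, rinse gently twice with water, dry, and stain with 125 µL of 0.1% crystal violet for 15 minutes. Rinse three times, dry and photograph the rings. Dissolve the dye in 150 µL of 30% acetic acid, transfer 125 µL to a clear flat-bottomed plate and read at 570 nm.

Repeat the best condition on three days, and report blank-subtracted staining alongside growth, using each day's mean as a replicate.

Check your background before worrying about a faint wild type. Rm1021 lacks functional expR and makes little EPS II, so it forms weak biofilms. Lowering phosphate to about 0.1 mM can help, and Rm8530 makes a good positive control.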